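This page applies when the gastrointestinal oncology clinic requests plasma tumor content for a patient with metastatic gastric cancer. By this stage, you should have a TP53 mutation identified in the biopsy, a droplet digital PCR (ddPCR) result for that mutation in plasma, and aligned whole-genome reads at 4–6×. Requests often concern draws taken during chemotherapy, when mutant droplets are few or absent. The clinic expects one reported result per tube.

1. Run ichorCNA on ddPCR-negative tubes too. A single-locus detection limit sets no maximum on genome-wide tumor content.

2. Before reporting, determine the pipeline's floor from healthy donors outside the normal panel and independently verified low-burden patients. Donors alone may underestimate it. Some pipelines plateau near 5% even at 6× with low-purity settings, while many reach below 3% or zero, so a borrowed cutoff is unsafe.

3. Check correlation with ddPCR in each quartile of positive allele fractions. Pooling lets high samples conceal failure among low ones.

4. Report plateau values as "unquantifiable" and zeros as "not detected by copy number." Neither excludes tumor DNA.

5. Flag negatives well above the floor as possible ddPCR misses, and review tissue profiles, adjacent draws and clinical status. Matching gains and losses support a real signal.

6. For flagged tubes, compute exp(−300 × ng assayed × expected allele fraction). This approximates the chance of sampling no mutants, so a tiny value excludes low input as the explanation.

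7. Refer tumors with few copy number changes for review, because performance there is unestablished.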